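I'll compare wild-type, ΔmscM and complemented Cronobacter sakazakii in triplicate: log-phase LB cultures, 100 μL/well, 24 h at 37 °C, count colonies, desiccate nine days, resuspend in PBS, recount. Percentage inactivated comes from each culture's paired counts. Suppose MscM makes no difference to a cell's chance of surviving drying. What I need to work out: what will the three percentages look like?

Each percentage is 100 × (1 − count after drying ÷ count before drying), so I need to ask whether anything besides drying survival could change that ratio between strains.

My first thought is that the deletion might impair growth, leaving fewer mutant cells to dry. But each culture is its own denominator, counted after the 24-hour incubation. As an illustration, a fall from 10^8 to 10^7 and a fall from 5 × 10^7 to 5 × 10^6 both give 90% inactivation. A growth defect would have to be severe enough to leave the mutant in a different physiological state, and after 24 hours in LB all three strains should be in stationary phase. Losing one minor mechanosensitive channel is unlikely to change that.

I also wonder about resuspension, because the second count includes surviving rehydration, and mechanosensitive channels release solutes when external osmolarity suddenly falls. A mutant could survive drying normally and then burst on wetting. For that to separate these strains, however, MscM would have to provide a substantial share of the protection. The mutant retains the major channels MscL and MscS, which normally cover that job, and PBS with the redissolved LB salts gives a gentler downshock than water. I would expect any rehydration losses to be shared about equally.

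So I expect the three percentages to be about the same, with wild-type, ΔmscM and complemented cultures overlapping within replicate scatter and no defect for complementation to rescue. The shared value depends on humidity, drying rate and the parent strain, so I can't give it a reliable number, although an organism as tolerant of drying as C. sakazakii should leave readily countable survivors after nine days. The raw counts may differ somewhat between strains while the percentages still agree.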